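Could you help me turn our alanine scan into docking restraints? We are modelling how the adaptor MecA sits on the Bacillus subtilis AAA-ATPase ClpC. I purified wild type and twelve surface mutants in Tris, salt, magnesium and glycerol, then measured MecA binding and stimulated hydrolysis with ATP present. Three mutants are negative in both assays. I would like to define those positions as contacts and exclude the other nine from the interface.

An AAA-ATPase mutant's measured phenotype can depend on the nucleotide present while it was purified, even after ATP is supplied in the assay. Your three negatives could therefore become false contacts, and your nine exclusions could conceal defects. Both assays share the same preparations, so their agreement does not settle this.

Before docking, regrow all thirteen proteins and halve each harvest before lysis. Purify one half as before and the other with 1 mM ADP throughout, changing nothing else. Note yields and quantify by Bradford, since ADP absorbs UV. Equalise assay ADP, calculating carryover as 1 mM divided by the dilution factor.

Repeat binding and dissociation at matched ATP, and measure rates without MecA and with saturating MecA. Judge independent preparations against wild type purified the same way.

Use positions that lose binding in both conditions as candidate contacts, once folding and assembly check out. A mutant that binds in either condition can bind, so leave positions with conflicting results unrestrained. This effect is not established across AAA-ATPases, so begin with wild type and your three negatives.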